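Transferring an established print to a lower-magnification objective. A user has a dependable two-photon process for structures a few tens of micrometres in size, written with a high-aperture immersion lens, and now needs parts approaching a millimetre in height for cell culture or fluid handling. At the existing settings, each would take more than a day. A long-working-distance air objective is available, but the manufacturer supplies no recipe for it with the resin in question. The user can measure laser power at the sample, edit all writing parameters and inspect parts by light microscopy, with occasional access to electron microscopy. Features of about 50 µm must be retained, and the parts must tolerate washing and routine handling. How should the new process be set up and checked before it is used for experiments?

Treat it as a new process, because the lower aperture lengthens the voxel greatly and raises the power needed. First confirm that the resin polymerises at a useful speed without bubbling, then work through these steps.

- Use methacrylate-silanised glass for acrylate resins, and a cell of fixed depth with a flat window. Measure power at the sample.
- Print a grid of small blocks, raising power in 20% steps at three speeds. Choose the middle of the range between surviving development and bubbling.
- Measure voxel width and depth from lines suspended between supports. Start with a hatch spacing of half the width or less.
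- Calibrate height with a staircase. Refraction moves the focus roughly 1.5 times the stage travel unless the software corrects for it.
- Find the slice spacing from developed blocks about 300 µm tall, sweeping from half the voxel depth to below a tenth. Overlapping layers can still distort or separate in developer, probably because only the voxel core cures well, and extra exposure may not help. Take the widest spacing that reliably gives intact blocks near design height, then save time through scan speed.
- Print a full-height test with 50 µm walls and channels in both orientations, increasing power with depth if needed.

Develop in two fresh baths, flush channels and post-cure. Accept the recipe when three separate runs meet your tolerances and survive the real washing, sterilisation and handling. Use electron microscopy once to check layer bonding, and test leached parts for cytotoxicity before culture.

If vertical features merge, reorient them or use an intermediate-aperture objective. If power is insufficient, try a more sensitive resin, or return to the immersion lens and write only a shell, UV curing the interior after development.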